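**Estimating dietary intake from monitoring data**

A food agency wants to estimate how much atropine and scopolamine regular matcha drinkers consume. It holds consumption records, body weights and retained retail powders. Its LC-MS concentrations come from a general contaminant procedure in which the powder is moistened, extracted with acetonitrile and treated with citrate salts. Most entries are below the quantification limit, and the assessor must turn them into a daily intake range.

Tropane measurements depend on how much alkaloid reaches the acetonitrile, and at citrate pH these compounds are almost wholly ionized. Moistening the powder markedly reduces their signal, probably because they remain in the water. Internal standards can correct a measurable peak but cannot restore a missing one. Using the existing table may therefore give a needlessly wide intake range.

Begin by reextracting 2.5 g portions, with labeled standards, in 20 mL of acetonitrile without water. Shake for 30 minutes before salting, cleanup and concentration. As evidence for this choice is modest, compare moistened and dry spiked blanks using the same acetonitrile volume, and retain moistening only if uncorrected areas support it. Confirm with naturally contaminated powder that results agree with an acidified aqueous methanol extraction, then determine the quantification limit in matcha.

Daily intake per kilogram of body weight is concentration in µg/kg multiplied by kilograms of powder consumed daily, divided by body weight. Calculate it twice, setting unquantified results first to zero and then to the verified limit, and report both bounds.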